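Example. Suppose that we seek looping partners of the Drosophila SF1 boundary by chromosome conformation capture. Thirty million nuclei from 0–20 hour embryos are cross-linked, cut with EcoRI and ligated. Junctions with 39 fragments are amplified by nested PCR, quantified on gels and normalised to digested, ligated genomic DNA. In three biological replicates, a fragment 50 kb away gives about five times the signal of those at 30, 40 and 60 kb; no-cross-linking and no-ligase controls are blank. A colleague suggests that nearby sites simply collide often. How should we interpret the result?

Your colleague is right that nearby sites collide often, but that background falls fairly smoothly with distance. It predicts that the 30 and 40 kb fragments should match or exceed the one at 50 kb. Yours stands fivefold above neighbours on both sides, which proximity alone does not explain.

The calibration deserves a look, because the reference is naked DNA and the sample is cross-linked chromatin. Primer efficiency should largely cancel, since the same junctions are amplified in both, but EcoRI accessibility will not. An unusually open site could therefore ligate more often. However, its three neighbours would all have to cut roughly five times less well, which is unlikely in a reasonably digested preparation. PCR across the uncut sites would confirm this.

Nested PCR can also distort ratios if sample and reference amplify in different ranges. Saturation usually flattens differences, though, so I would distrust the exact fold change more than the peak itself.

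I would interpret this as a specific, preferential contact between SF1 and the 50 kb fragment, consistent with a loop. Because you pooled whole embryos from 0–20 hours, it is a population average and does not reveal which tissues or stages form the contact, or what it does.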